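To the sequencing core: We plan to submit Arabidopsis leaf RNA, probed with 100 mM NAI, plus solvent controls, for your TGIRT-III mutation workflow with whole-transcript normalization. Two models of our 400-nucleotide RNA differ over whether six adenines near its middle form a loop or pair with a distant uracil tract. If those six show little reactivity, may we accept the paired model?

Your test rests on missing signal from a single kind of residue. Silence is informative only if that kind would have registered clearly in the alternative state, and strong responses from other kinds cannot guarantee this.

Here all six witnesses are adenines, scaled against the whole transcript, so poor detection would favour the paired model even if the loop is real.

We could not accept it on that evidence. Despite its reputation in other SHAPE protocols, adenine can be the weakest responder with NAI and TGIRT-III, for reasons still unsettled. We suggest requiring 1,000 reads per position in both libraries, then checking whether accessible, unpaired adenines in ribosomal RNA stand out from paired ones. If they don't, omit adenine constraints. Either way, examine the uracil tract as a whole, which should also be unreactive if the helix forms.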